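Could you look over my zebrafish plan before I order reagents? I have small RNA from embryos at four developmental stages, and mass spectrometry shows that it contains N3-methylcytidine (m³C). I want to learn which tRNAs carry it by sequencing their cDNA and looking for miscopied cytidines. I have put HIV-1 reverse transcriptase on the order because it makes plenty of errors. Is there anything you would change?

Order ProtoScript II instead. An enzyme's error rate on ordinary bases need not predict its behavior at m³C. Although derived from M-MuLV, ProtoScript II reads through this base with strong misincorporation, and it tends to stop less than HIV-1 RT. Use its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, followed by 16 hours at 35 °C for tRNA. Look mainly for C-to-T changes. Evidence for the ranking is narrow, so check stops and mismatches on a synthetic m³C oligo before committing your embryo RNA.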